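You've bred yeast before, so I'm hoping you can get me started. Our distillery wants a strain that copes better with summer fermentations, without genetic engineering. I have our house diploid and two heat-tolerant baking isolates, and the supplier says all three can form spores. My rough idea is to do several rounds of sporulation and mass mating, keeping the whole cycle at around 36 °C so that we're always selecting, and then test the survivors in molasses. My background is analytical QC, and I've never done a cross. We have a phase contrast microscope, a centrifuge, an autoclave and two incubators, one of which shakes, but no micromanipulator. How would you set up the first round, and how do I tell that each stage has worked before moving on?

Sporulate at about 25 °C, mate at 30 °C, and save 36 °C for selection in molasses. Sporulation is much more heat sensitive than growth, so a hot cycle would probably stall. If you want to try a side batch at 36 °C, give it ten days on acetate agar, which can work much better than liquid near the heat limit, although many strains fail either way.

First, test each parent separately. Grow it overnight in YPD (1% yeast extract, 2% peptone, 2% glucose), wash twice, and shake about 20 million cells per mL in 1% potassium acetate, using 25 mL in a loosely capped 250 mL flask. Check from day three to day ten for asci, sacs of two to four bright spores. Above roughly 10% is workable. If there are fewer, pregrow with 1% potassium acetate replacing the glucose.

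Next, remove unsporulated cells, which would otherwise carry the parents through. Digest the pellet from 1 mL in about 0.5 mg/mL Zymolyase 20T in water at 30 °C for two hours or more, then vortex with glass beads in 0.5% Triton X-100 and wash. You want mostly single spores, because attached siblings mate with each other. Plate some on YPD beside an identically treated unsporulated culture. The spores should give many colonies and the control almost none. If the control survives, try adding ten minutes at 55 °C. If neither grows, ease the treatment, and suspect inviable spores if that fails.

Mix house spores equally with each baking strain's spores, spot densely on YPD agar and leave overnight. Dumbbell-shaped zygotes after roughly four to eight hours show mating, although proving hybrids takes outsourced PCR fingerprinting.

Then grow the mixture in production-strength molasses at 36 °C for two or three transfers, raising the temperature if the house strain copes easily. Streak out 20 to 30 colonies and compare small fermentations with all three parents, measuring weight loss, ethanol, residual sugar and congeners. Intercross those that beat the house strain and still sporulate, expecting three to five rounds.

Keep parents and each round's winners in 15% glycerol, ideally in a borrowed minus 80 °C freezer, so a failed round never sends you back to the start.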